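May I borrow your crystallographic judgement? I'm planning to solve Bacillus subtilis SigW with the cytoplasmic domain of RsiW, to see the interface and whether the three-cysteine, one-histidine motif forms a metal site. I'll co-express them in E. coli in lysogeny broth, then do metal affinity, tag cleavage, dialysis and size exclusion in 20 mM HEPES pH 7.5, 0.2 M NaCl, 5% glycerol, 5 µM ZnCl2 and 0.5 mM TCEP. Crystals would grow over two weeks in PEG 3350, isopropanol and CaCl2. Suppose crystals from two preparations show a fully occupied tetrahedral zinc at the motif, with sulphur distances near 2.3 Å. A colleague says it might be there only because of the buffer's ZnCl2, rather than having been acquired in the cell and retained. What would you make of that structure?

Adding zinc during purification is a practice suited to proteins with specific, tight, cysteine-rich sites. It relies on low concentrations maintaining those sites without populating weak ones, and on the thiols staying reduced. RsiW fits these conditions: its motif is characteristic of zinc-binding anti-sigma domains, and TCEP protects the cysteines.

Adventitious zinc is chiefly a problem at millimolar concentrations, where it binds surface histidines, carboxylates and crystal contacts. Full occupancy of a tetrahedral three-cysteine, one-histidine site, with 2.3 Å sulphur distances, after exposure to only 5 µM zinc looks quite different. Calcium would not adopt that coordination, and nickel or cobalt from the affinity resin is an unlikely substitute with zinc available. Anomalous data on either side of the zinc edge would confirm the element.

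The colleague is right that the buffer could have supplied the particular ions. A litre contains 5 µmol of zinc, against roughly 0.3 µmol in 10 mg of complex, so dialysis could fill empty sites or exchange their metal. However, lysogeny broth supplies zinc too, and such sites usually bind tightly enough to load in cells. Either route would give the same structure.

The structure should therefore be read as showing a genuine zinc site at the motif, with a usable view of the SigW interface. It does not establish when the zinc arrived, which neither aim requires. A separate claim that zinc was acquired in E. coli and retained would need a preparation without added zinc, analysed by ICP-MS against its buffer.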